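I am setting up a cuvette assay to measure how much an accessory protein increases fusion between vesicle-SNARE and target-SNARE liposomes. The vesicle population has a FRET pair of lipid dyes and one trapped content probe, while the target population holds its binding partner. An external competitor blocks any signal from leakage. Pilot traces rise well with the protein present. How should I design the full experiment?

Build it around two labeling orientations, because lipid and content amplitudes can both depend on which population carries which probes. Repeats reproduce that bias, and your competitor only deals with leakage.

1. Prepare four batches: your present pair, and a pair with the same SNAREs but with the lipid dyes moved to the target liposomes and the content probes exchanged.
2. Use equal lipid concentrations, protein densities and content probe loading concentrations.
3. Verify that corresponding batches match in lipid concentration, incorporated protein, size and probe spectra with and without detergent. A poor batch could otherwise imitate an orientation effect.
4. Run both pairs side by side, with and without your protein, using independent preparations.
5. Present each orientation separately.

A gap larger than preparation variability means you cannot quote either amplitude, or the mean, as the extent of fusion. Agreement supports fusion, provided contents mix and you calibrate the signals. The effect is known with some SNARE systems, but the content evidence rests on one probe pair, so only this comparison will tell you about yours.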